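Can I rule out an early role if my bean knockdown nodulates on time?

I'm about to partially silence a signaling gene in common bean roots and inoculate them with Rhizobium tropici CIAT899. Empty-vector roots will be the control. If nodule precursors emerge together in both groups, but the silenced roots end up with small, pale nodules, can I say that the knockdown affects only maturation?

Best answer: Try two strains before saying so. The partial-function Medicago truncatula mutant nsp2-3 starts without visible delay and makes short, mostly white nodules with Sinorhizobium medicae WSM419, yet starts late with S. meliloti 1021. Wild-type timing doesn't reveal the difference. A bean knockdown may or may not act likewise, but you would miss an early effect if it did. Give separate sets of silenced and control roots CIAT899 or another effective strain. Compare stages and counts within each strain after 4, 10 and at least 18 days, and state your conclusion strain by strain.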